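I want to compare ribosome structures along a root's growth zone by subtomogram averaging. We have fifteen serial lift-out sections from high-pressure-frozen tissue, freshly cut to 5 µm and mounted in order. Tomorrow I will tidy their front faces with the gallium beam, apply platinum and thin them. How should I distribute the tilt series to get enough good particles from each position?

Your particle yield depends on evenly thin area, so change tomorrow's preparation first. Fresh sections have unprotected tops, and tidying the front through them probably carves grooves that the platinum then follows. The resulting thickness streaks, called curtains, cost you usable area, and a gentler current is not enough to prevent them.

Before any polishing, face the grid squarely toward the injector and give the tops about 20 seconds of organometallic platinum. Turn it perpendicular to the ion beam and clean each front through that layer at 30 kV and 1 nA. Then coat the fronts for about 60 seconds at the milling angle, roughly 10°, and thin with decreasing currents to 150–200 nm, ending at 50 pA.

This has not helped in every lab, so verify on a spare section that cryo-TEM shows gapless platinum and few streaks.

Then map the smooth, vitreous cytoplasm on each lamella and spread tilt series evenly across root positions. Match local thickness between positions, and use the first particle counts to decide where to collect more.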